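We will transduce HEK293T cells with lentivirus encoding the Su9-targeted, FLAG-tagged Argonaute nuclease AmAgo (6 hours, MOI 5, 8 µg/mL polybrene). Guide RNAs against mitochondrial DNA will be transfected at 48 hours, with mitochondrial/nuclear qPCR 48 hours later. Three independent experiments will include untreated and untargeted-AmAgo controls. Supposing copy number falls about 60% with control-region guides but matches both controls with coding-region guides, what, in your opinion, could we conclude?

My first thought is that forcing a foreign protein into mitochondria could strain import and lower copy number without any cutting. But the cells given coding-region guides carry the same Su9-AmAgo and undergo the same transduction and transfection, and they match both controls. Toxicity would have to cause a 60% loss in one group and none in an otherwise equivalent group, so I can set it aside.

Next I ask whether the loss requires cleavage. The control region is where replication is primed, so a guide-loaded protein might obstruct it just by binding, or the guide might interfere by itself. I think a short free RNA is unlikely to cause so large a fall, and untargeted AmAgo given the same guides would test that. Obstruction by bound AmAgo is more credible, though it would change the mechanism while leaving the depletion real.

The difference between regions makes sense to me. Argonautes lack helicase activity and act mainly on single-stranded targets. The D-loop and R-loop expose single strands in the control region, whereas coding DNA is mostly duplex and packaged by TFAM. Inactive coding-region guides are therefore unsurprising, although differences in guide loading could contribute.

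I would conclude that mitochondria-targeted AmAgo with control-region guides lowers mitochondrial DNA to about 40% of control at 48 hours, in a guide-dependent way that expression or import toxicity does not explain. Cleavage at an accessible control region is my likeliest reading, but I would want a catalytically dead Su9-AmAgo with the same guides before claiming it as the mechanism. I would also make sure that the untargeted control receives those guides and that the qPCR amplicon lies outside the control region, so that it counts genomes. The result would not show that the enzyme can be directed to any mitochondrial sequence.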